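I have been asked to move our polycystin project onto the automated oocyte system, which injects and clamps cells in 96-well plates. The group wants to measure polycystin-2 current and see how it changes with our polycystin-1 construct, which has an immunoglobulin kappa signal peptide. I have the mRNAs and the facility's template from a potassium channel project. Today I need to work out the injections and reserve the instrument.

Ordinarily I would read the plates after two or three days, but wild-type polycystin-2 would look dead then. A robot cannot hurry the oocyte, and even 90 ng may show nothing through day 5. I will inject that amount and reserve day 7, with spare cells and water-injected wells. That timing rests on one laboratory's experience, so a pilot plate comes first.

Could the overactive F604P mutant save time? It would risk reversing my answer, because this form of polycystin-1 decreases its inward current while boosting the wild type's. I will wait the week.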